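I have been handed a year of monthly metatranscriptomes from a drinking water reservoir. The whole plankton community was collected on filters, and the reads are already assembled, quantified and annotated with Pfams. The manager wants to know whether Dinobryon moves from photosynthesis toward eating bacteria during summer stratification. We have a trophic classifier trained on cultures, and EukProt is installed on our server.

These filters hold many species, so my Dinobryon profile will contain only transcripts that resemble a reference. Any gene missing from that reference can look unexpressed, which could create or erase a summer switch. Resampling reads would preserve the same gaps.

I will therefore bin twice, using EukProt and PhyloDB separately. First I need to check their Dinobryon coverage, add missing local transcriptomes and note shared sources, which make agreement less informative. Both searches get identical settings, starting with best hits above 90% identity, an unvalidated cutoff.

For each profile that passes the model's completeness rule, I will keep the selected Pfams, fill absent ones with zeros, apply the training scaler and classify. Then I will plot both sets of calls beside each bin's transcripts per million, summed by KEGG pathway. Do photosynthesis and carbon fixation fall relative to digestion, fatty acid degradation and autophagy?

I will report a predicted shift only if both databases show it and the pathways fit. Confirmation would take feeding measurements.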